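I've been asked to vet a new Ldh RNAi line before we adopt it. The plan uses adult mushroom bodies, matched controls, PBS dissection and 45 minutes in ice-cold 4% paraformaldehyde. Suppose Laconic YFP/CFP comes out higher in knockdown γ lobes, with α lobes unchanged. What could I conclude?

I'd be reading metabolism from dead material. Still, whatever an instrument detects has its own durability, separate from the specimen's. I remember that the exon junction complex stays locked on RNA in a detergent that dislodges other partners.

My survivor would be the sensor's state, possibly held by crosslinks. If I dismissed the shift as meaningless, I could discard a good line.

This fixation leaves relative resting differences detectable, so I needn't repeat everything live. A higher ratio means less lactate, as expected if γ neurons use Ldh to sustain their pool. I'd conclude that the line behaves like an effective knockdown, without quoting concentrations. For support, I'll fix separate Pyronic flies identically. Their γ ratio should fall, and opposite shifts would argue against a shared artifact.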